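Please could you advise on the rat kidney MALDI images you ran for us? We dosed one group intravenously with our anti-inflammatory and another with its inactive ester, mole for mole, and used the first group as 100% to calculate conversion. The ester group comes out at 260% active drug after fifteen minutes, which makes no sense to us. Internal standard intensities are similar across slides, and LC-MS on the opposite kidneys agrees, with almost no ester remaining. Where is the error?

The error is most likely in treating the active drug group as 100%. Equal molar doses need not deliver equal amounts to the kidney, so your ratio reflects distribution and clearance as well as conversion. With similar internal standard signals and LC-MS agreement, I would trust the measurement and report it as a 2.6-fold higher kidney level of active drug at fifteen minutes.

My best guess is that the ester enters kidney cells more readily and is hydrolyzed there, leaving the more polar drug trapped. Only a fraction of either dose is in the kidney, so there is no mass balance problem: 2% of one dose and 5.2% of the other would give your result. Timing could also contribute, because the directly injected drug may already have peaked and largely left.

Look at the existing images alongside histology first. Extra signal in the cortex would favor cellular uptake, while signal concentrated in the papilla and pelvis would suggest drug in urine. If you saved plasma, compare kidney-to-plasma ratios. A higher ratio after the ester supports renal uptake or retention, whereas similar ratios point to higher circulating drug levels.

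One artifact could affect both methods, which is ester hydrolysis after collection. That would overstate conversion in the living animal, although the ester would still have delivered more material to the kidney. Spike ester into blank kidney at the start of your preparation, with and without an esterase inhibitor such as BNPP, and see how much drug appears. Rat plasma is also rich in esterases, so collect blood into chilled inhibitor tubes and snap freeze tissue immediately.

To estimate systemic conversion, sample plasma from about two minutes through at least three half-lives in both groups. Divide the active drug's area under the curve after the ester by that after direct dosing, bearing in mind that this misses drug formed and excreted within the kidney. Adding kidneys at 5, 15, 60 and 120 minutes, with three or four rats per group at each, would show whether you have useful renal targeting.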